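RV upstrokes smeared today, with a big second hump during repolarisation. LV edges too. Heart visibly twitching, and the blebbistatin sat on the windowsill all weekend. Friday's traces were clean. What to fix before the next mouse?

Replace the blebbistatin. It is light sensitive, so the weekend on the windowsill has very likely ruined it, and a twitching heart explains both the smeared upstrokes and the second hump as motion artefact.

Discard that stock and any buffer made from it. Use a fresh aliquot of the active (-) form, kept dark at -20 °C, and dilute it to 10 µM in buffer already at 37 °C, stirring well because it precipitates in the cold. Cover the reservoir and lines with foil, then allow 10 to 20 minutes of perfusion. If today's heart is still running, try it now: the twitch and hump disappearing together confirms the cause without using another mouse.

If movement persists, check for bubbles, poor flow or a cannula pushed through the aortic valve, since the drug has to reach the coronaries. With good perfusion, go up to 15 µM, then try another lot. Gentle restraint against the chamber window helps with residual edge movement, but pressing hard causes ischaemia.

Exclude today's affected traces from APD and activation measurements, and freeze the new stock in foil-wrapped, single-use aliquots.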